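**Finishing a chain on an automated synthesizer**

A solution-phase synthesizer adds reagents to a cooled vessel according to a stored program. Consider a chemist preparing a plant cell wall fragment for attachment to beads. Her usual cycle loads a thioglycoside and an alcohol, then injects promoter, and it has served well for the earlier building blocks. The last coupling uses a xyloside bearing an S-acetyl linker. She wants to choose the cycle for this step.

This coupling needs a reordered cycle. Even a distant thioester can reduce a premixed reaction to traces of product, apparently because thioglycoside promoters also attack its sulfur.

Program the instrument to treat the donor alone at −78 °C with 3 equivalents of AgOTf, then just 1.0 equivalent of p-toluenesulfenyl chloride. Pause until TLC shows the donor has disappeared, deliver 0.9 equivalent of acceptor, and warm to −20 °C. With the promoter already spent, yields near 70% are possible. Few substrates have been examined, so verify product mass and thioester survival on a small run.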